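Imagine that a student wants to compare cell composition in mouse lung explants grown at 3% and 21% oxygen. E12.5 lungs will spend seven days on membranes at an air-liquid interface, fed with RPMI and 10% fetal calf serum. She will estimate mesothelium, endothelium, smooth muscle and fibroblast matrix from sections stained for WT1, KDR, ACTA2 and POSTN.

Would missing WT1 show that low oxygen removes mesothelium?

No. WT1, ALDH1A2 and KDR fail to reproduce their in vivo patterns even in control cultures, going by visual inspection only.

Which markers are better candidates?

ACTA2, TAGLN, POSTN and the endothelial marker EMCN look much as they do in vivo under standard culture.

What should she do first?

She should process and stain several independent control explants alongside uncultured E14.5 and age-matched lungs, score blind, and keep markers that label their expected structures in both. If mesothelium isn't reliably identifiable, she should exclude it from the oxygen comparison.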